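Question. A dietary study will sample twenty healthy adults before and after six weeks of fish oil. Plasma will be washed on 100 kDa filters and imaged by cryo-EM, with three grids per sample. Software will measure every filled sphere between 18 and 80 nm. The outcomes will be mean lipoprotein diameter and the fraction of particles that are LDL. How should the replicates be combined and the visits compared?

Model answer. Both outcomes assume that small and large particles have the same chance of being recorded. That fails when a projection is filled with overlapping background molecules, because the texture conceals small objects more readily than large ones. Averaging reduces random scatter but preserves a bias that all replicates share.

Here the background is plasma protein and the concealed class is LDL. Mean diameter will be too high and the LDL fraction too low. Pairing visits need not cancel the error, since a change in residual protein or ice thickness could alter detection and pass for an effect of diet. The missed fraction is unknown, so no correction factor is available.

The measurement must therefore change before the statistics are chosen. Plasma held on a 100 kDa filter keeps enough protein to obscure LDL even after washing. Its best grids show VLDL and occasional small vesicles, with 18–25 nm objects counting only as putative LDL. Size exclusion with a 35 nm column cleans the images but depletes LDL, and so distorts both outcomes too.

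Obtain lipoprotein sizes and proportions by NMR, and compare visits as twenty pairs. Restrict cryo-EM to describing discernible VLDL, check the software against manual annotations, and combine the three grids into one value per person per visit.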